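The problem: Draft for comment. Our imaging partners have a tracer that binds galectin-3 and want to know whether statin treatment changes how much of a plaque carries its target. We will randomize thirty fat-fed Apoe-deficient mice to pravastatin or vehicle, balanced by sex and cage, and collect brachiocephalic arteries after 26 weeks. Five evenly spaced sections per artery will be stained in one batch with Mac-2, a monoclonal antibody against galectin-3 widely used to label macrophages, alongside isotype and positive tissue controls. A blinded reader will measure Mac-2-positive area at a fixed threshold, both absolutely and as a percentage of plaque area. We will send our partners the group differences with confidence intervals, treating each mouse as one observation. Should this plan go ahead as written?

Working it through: My first hesitation is that Mac-2 is usually read as a macrophage stain, and I know that other plaque cells, including altered smooth muscle cells, can express galectin-3. A statin might also change expression per cell without changing macrophage numbers. Either would undermine a claim about macrophage content. But the partners are asking how much plaque carries galectin-3, and that is the very molecule this antibody binds. Whichever cells make it, it is still their target, so the objection falls away.

Does stained area predict tracer uptake? It may not, since sectioning exposes intracellular protein that a circulating tracer might never reach, and a threshold ignores concentration above the cutoff. Yet the stated question concerns the extent of the target, and the plan promises only differences in area. I see no mismatch there.

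I wonder next whether a change in plaque size could mislead us. If pravastatin shrinks lesions or their necrotic cores, the positive percentage could move while the positive area stays put. Reporting both measures exposes that. Five evenly spaced sections reduce the luck of sampling a patchy lesion, and counting each mouse once keeps those sections from inflating the precision.

What if the drug does little? As I understand this model, statins often lower cholesterol only weakly in Apoe-deficient mice. That limits extrapolation to patients, but the randomized comparison still estimates what pravastatin does to the target in these animals. Fifteen mice per group give an interval of about three quarters of a standard deviation either way, so a modest effect could remain unresolved, and the reported intervals will make that plain.

That leaves a technical difference masquerading as a treatment effect. With one staining batch, isotype and positive controls, a fixed threshold and a blinded reader, I cannot find a credible route for one, and sex and cage are already balanced.

I am confident that this measures what the partners asked about. The plan should go ahead as written.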